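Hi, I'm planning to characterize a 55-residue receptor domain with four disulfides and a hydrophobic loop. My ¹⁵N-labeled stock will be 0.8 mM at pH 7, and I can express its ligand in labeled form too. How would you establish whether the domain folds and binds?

You have a water-avoiding surface in a concentrated solution, and molecules that gather together can give less signal as you add more. Soap-like compounds do this in fluorescent lipid-binding assays, probably by forming clusters that dim the dye. In your case, aggregation would erase the rigid core's NMR peaks and spare the flexible parts, understating folding.

So take an HSQC, but remember that mostly random-coil peaks can come from a folded, aggregated domain. Before refolding, repeat at about 20 μM with far more scans, stepping CHAPS up to about 10 mM. Many new dispersed peaks would support a fold. CHAPS may interfere with binding, so also watch ¹⁵N-labeled ligand without detergent, checking for intensity losses and shifts after adding a slight excess of unlabeled domain.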